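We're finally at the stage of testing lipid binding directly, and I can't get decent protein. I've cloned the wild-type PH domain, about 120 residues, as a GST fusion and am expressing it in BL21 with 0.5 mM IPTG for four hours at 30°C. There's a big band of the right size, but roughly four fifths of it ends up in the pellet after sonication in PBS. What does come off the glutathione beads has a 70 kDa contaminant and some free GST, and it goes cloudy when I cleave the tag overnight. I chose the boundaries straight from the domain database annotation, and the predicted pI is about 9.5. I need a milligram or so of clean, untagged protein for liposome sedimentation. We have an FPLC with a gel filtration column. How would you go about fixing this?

I'd redesign the boundaries first. Database annotations often clip a PH domain's C-terminal helix, and your symptoms suggest poor folding, with the 70 kDa band probably being the chaperone DnaK. Check an AlphaFold model and make three or four constructs extending roughly 5 to 20 residues beyond the predicted fold. Low salt may be adding to the precipitation, so change the conditions too.

- Induce with 0.1 mM IPTG overnight at 18°C. Compare small cultures for solubility after cleavage, since GST can keep a bad construct in solution.
- Lyse 2 litres of the best in 50 mM HEPES pH 7.5, 500 mM NaCl, 5% glycerol and 1 mM DTT, with protease inhibitors and nuclease.
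- Wash the beads with 5 mM ATP and 10 mM magnesium chloride to release DnaK.
- Cleave on the beads at 4°C in 300 mM NaCl, leaving most GST behind.
- Run gel filtration in the same salt, ideally on Superdex 75, and keep the monomer peak. If GST persists, pass it over fresh beads or use cation exchange, which suits your pI.

If every construct precipitates, try an MBP or SUMO fusion, a close orthologue, or including the neighbouring domain.

Before adding liposomes, dilute the protein into assay buffer with about 150 mM salt and spin it at the assay speed. Include a no-liposome control, because aggregates pellet and look just like binding.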